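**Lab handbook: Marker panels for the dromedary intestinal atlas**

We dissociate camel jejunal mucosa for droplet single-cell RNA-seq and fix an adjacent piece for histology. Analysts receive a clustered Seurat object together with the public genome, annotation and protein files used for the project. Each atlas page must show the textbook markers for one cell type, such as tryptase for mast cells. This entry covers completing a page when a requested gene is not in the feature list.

A count matrix arises by assigning reads to annotated loci and copying each locus's name onto a row. In less studied species, most names are assigned automatically, and a gene can receive an unrelated gene's valid symbol. Horse tryptase, for example, appears to be called RET in EquCab3.0. Searching human symbols and unnamed loci misses such errors, and product descriptions may be wrong too.

1. **Establish the cell type from other genes.** For mast cells, use MS4A2, FCER1A, LTC4S, HPGDS and GATA2. This tells you where to look without relying on the missing marker.

2. **Sort that cluster's markers by fold change.** Note any leading name that makes little biological sense, because an abundant, specific transcript ranks highly whatever it is called. RET is the first suspect in horses, but a camel error, if there is one, could involve any symbol.

3. **Check each suspect's protein.** This is the deciding step, since unexpected expression can also be real. Take the protein from our reference and align it with human tryptases. Require high homology and the conserved catalytic histidine, aspartate and serine. Length is a useful screen, as tryptase has about 275 residues and true RET about 1,100.

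4. **Plot the existing symbol.** Use `FeaturePlot` and `VlnPlot`. A tryptase signal should coincide with MS4A2 and FCER1A.

5. **Record both names.** Write "tryptase (annotated as [symbol])" on the page, and fix the mapping before orthologue conversion or pathway analysis, which would otherwise inherit the error. Note the annotation release, since others may differ. This evidence is indirect and does not separate TPSAB1 from TPSB2. If no protein matches, rename nothing.

6. **Consult the matched histology before describing abundance.** Mast cells can be lost during preparation and capture, so a small cluster does not prove that they were scarce.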